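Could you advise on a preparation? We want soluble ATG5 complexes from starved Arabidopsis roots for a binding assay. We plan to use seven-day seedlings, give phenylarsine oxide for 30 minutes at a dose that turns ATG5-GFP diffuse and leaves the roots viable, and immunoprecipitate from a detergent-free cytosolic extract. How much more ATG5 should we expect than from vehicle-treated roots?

Most people would worry about an arsenical killing the tissue, but your dose leaves it alive. My concern is that you are forecasting where a protein is from a signal that needs something more: enough molecules gathered in one place. Whenever a test has a second requirement, real positives that fail it pass for negatives. In screens against the parasite Theileria, judging drugs by the death of the infected cell misses compounds that reduce the parasite but spare its host, possibly because the remaining parasites sustain growth.

For you, membrane binding is the hidden event and a punctum is its dispensable consequence. ATG5 scattered over tiny, stalled membranes would look soluble, and you would throw it away while preparing the extract.

So expect no gain, and possibly a loss. With this inhibitor, puncta vanish while ATG5 increases in the membrane fraction and ATG8 lipidation falls. The block probably comes after recruitment, although the evidence for retention rests on this one drug.

Before scaling up, homogenize unstarved, starved vehicle-treated and starved drug-treated roots in cold, detergent-free sucrose buffer, keeping your imaging dose and timing. Clear twice at 1,600 × g for 15 minutes, then spin at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for ATG12–ATG5, with PIP2;7 and UGPase as membrane and soluble markers. Assess ATG8 lipidation separately on a urea gel, and choose your starting fraction from the blots.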